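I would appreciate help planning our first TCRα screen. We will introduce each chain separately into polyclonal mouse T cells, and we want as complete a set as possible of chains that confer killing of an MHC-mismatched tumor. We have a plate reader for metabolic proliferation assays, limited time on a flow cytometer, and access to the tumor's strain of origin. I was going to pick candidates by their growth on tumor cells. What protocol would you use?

Use two stimulators, and let a pass with either one qualify a chain for a killing test. Picking by tumor wells alone costs about half the killers when C57BL/6 T cells are screened against P815 in vitro. Those chains show up against splenocytes with the tumor's MHC haplotype. Other pairings may suffer the same loss, so for a complete set the doubled screening is worthwhile.

1. Take splenocytes from the tumor's strain, expose them to mitomycin C at 25 µg/mL for 45 minutes at 37°C, and wash. Combine 300,000 with 100,000 transduced T cells per round-bottom well. Prepare syngeneic splenocyte wells for background.
2. On the same day, expose tumor cells to mitomycin C at 50 µg/mL for 60 minutes at 37°C, and wash. Combine 50,000 with 100,000 T cells per flat-bottom well, and also plate T cells alone. You need this arm because some killers can escape the splenocyte assay.
3. Put untransduced and vector-only cells through both arms. Grow everything in 200 µL for 72 hours, then measure proliferation.
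4. Advance a chain if, in at least one arm, it is significantly above its own unstimulated or syngeneic background and above both controls' allogeneic responses. Do not require the arms to agree.
5. Incubate 600,000 T cells with 300,000 untreated fluorescent tumor cells in 2 mL for 24 hours. Count dead targets with 75 µM propidium iodide, running a syngeneic tumor alongside.
6. Accept chains that kill the mismatched tumor above both controls and spare the syngeneic one.

Freeze the chains that fail both arms, as they have not been shown unable to kill. If you know the antigen is absent from splenocytes, spend your cytometer time screening directly for killing. Otherwise, set up both arms from your first transduction.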